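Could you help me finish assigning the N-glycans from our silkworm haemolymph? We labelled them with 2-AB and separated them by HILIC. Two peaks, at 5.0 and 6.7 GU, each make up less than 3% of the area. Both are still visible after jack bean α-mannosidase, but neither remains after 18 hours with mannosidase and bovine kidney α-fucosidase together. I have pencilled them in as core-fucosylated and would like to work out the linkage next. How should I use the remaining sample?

Use it first to establish whether there is any fucose. Bovine kidney fucosidase can contain up to about 0.2% β-N-acetylglucosaminidase. A terminal GlcNAc shields its arm from mannosidase, and 18 hours may be enough for the contaminant to remove that shield from a minor glycan. Core fucose gives the arms no such protection, so it would not explain why your peaks survived mannosidase.

Here is my plan, in which the second and fourth steps matter most.

1. Look up the side activities on each enzyme's certificate, including mannosidase and galactosidase in the fucosidase. Add their substrates to your candidates.

2. Prepare four aliquots. Leave one untreated, and give the others glucosaminidase, mannosidase or fucosidase singly. A peak that moves with glucosaminidase and at least partly resists mannosidase has terminal GlcNAc, although it might carry fucose as well.

3. Find the products. Your peaks match Man3GlcNAc2 and Man5GlcNAc2 with one additional GlcNAc, which would move to about 4.3 and 6.2 GU when uncapped. Note which enzyme causes the move, because losing core fucose gives a similar shift of about 0.5 GU. The combined digest ends at Man1GlcNAc2, near 2.6 GU, either way.

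4. Obtain compositions by mass spectrometry, looking for an extra 146.06 Da for fucose or 203.08 Da for GlcNAc. Pursue linkage only if fucose is present.

5. Incubate your fucosidase with a fucose-free, GlcNAc-terminated standard for 18 hours at your usual substrate amount and dose. The contamination explanation is an inference and lots differ, so this is your direct test. If GlcNAc comes off, repeat with recombinant fucosidase, or with a shorter incubation that still cleaves a fucosylated standard.

Meanwhile, label both peaks "mannosidase-resistant, possibly GlcNAc-terminated; fucosylation not established" and note the possible side activity. Omit them from fucosylation totals, and quantify them from the untreated trace, because mannosidase alone can remove much of their area.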